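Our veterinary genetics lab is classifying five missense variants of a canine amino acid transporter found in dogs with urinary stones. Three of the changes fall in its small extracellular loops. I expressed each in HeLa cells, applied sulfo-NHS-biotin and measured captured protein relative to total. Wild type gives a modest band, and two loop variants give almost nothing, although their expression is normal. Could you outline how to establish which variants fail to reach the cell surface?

A biotinylation band reflects two things multiplied together: how much protein is on the surface and how readily its outward-facing amines react. When loops are small, a single lysine may supply most of the signal. A substitution that removes or shields it could erase the band with trafficking intact, and dividing by total protein would not correct this.

The decisive step is therefore to check each canine construct. In predicted structures, set aside lysines that are buried, salt-bridged or beside the membrane, and ask whether your substitutions disturb those left. Also test whether a version known to be at the surface labels much more strongly than an ER-retained one. Results from the human ortholog are no substitute. Continue with biotin only if exposed lysines survive unchanged and the controls separate clearly. Predictions of shielding are uncertain, so check doubtful variants by this independent route.

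1. Make C-terminal mCherry fusions of all five variants and of surface-localized and ER-retained parent controls. Express each with the membrane marker EGFP-CAAX.
2. Without knowing the genotype, select cells and record confocal slices with a well-defined perimeter. Do not vary the acquisition or threshold rules.
3. Score each cell as A/B, where B is summed marker intensity above threshold and A is the part of B in pixels where mCherry also exceeds threshold. This is a thresholded Manders coefficient.
4. Estimate how many cells you need from the control spread, and repeat in independent transfections. Order variants by their means, leaving gaps within replicate variation unresolved.
5. Blot purified plasma membranes from the high scorers and both disputed variants, using Na/K-ATPase for normalization. Include the retained control and probe an ER marker, because internal membranes carry over.

Do not classify a variant as trafficking-defective if both approaches place it at the surface. Mild defects may escape this imaging, overlap alone does not prove insertion, and a correctly delivered variant may still transport poorly.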